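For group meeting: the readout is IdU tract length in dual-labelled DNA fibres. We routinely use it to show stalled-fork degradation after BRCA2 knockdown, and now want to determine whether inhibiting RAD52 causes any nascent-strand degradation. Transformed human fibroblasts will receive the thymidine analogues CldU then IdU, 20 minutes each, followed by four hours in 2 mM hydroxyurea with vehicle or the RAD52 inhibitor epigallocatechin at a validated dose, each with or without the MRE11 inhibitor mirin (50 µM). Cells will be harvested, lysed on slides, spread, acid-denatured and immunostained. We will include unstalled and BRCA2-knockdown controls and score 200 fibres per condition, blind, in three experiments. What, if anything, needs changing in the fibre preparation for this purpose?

The biological controls look well chosen. The inhibitor arrives after labelling, so it can't shorten tracts by slowing synthesis during the pulses. Unstalled cells give the starting length, mirin tests MRE11 dependence, and the dose is validated. BRCA2 knockdown shows that your spreads can detect degradation, at least of the kind that BRCA2 loss produces.

But you're asking about any degradation, so let's think about what one fibre contains. Each fork makes two daughter duplexes, and both carry a labelled nascent strand over the same stretch. Brief lysis on a slide involves no protease, and the sisters can stay together and be drawn out as a single fibre. Acid denaturation exposes the label without moving them apart.

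If both nascent strands are chewed back, that fibre's IdU tract shortens. If only one is, the intact sister still supplies label along the full length. The tract would be dimmer over part of its course, but you're scoring length, so you'd call it protected. The shortening you see after BRCA2 knockdown is consistent with loss from both arms, so that control could work perfectly while loss from one arm went unseen.

Could RAD52 inhibition produce that one-sided loss? We don't know, but the leading and lagging arms differ in their ends and exposed single-stranded DNA, and RAD52 binds single-stranded DNA. Nothing here entitles us to assume symmetry. Scoring more fibres wouldn't help, and mirin can't visibly rescue a shortening that never shows. A positive result from spreads would be informative, but a negative one would leave your question open.

The sisters therefore need separating before they're measured. Thorough protein digestion followed by combing should do that. One-sided degradation should then give a mixture of full-length and shortened IdU tracts, with mirin removing the short group if MRE11 is responsible. A median alone could understate that mixture.

I'd keep the labelling, treatments and controls, but replace on-slide lysis and spreading with proteinase K digestion in agarose plugs and combing for every condition, then compare the full distributions of IdU length.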